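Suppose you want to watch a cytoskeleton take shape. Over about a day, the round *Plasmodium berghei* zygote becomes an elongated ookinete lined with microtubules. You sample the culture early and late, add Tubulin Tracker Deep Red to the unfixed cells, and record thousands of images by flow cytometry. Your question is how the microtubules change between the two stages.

You would predict brighter ookinetes, but expect the reverse. Four-hour zygotes label, while intact 24-hour ookinetes stay nearly dark, probably because the dye cannot get inside. So first treat ookinetes with lysophosphatidylcholine, at 250 µg/mL for 2 minutes, then wash, then stain. The array will show up in only a subset, so state that proportion and never take darkness as proof of missing microtubules. The evidence is slim and laboratories differ, which is why you should always stain an untreated sample alongside and see for yourselves.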